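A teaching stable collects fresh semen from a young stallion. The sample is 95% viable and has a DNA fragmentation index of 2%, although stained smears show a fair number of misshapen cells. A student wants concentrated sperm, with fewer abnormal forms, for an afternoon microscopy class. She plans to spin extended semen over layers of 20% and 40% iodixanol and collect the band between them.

**1. Viability is 95% and fragmentation is only 2%. Why do these values matter here?**

They show that the ejaculate contains very few dead or DNA-fragmented sperm. Such cells are denser than most good sperm, but they still float on 40% iodixanol. When they are plentiful, they contaminate a 20%/40% band. The remedy then is to load the semen at 30% between those two layers and take the 20%/30% interface.

**2. Does the student need to change her plan?**

No. A 30% layer would have almost nothing to remove. Her concern is misshapen sperm, many of which are light enough to stay above the 20% layer that she already has.

**3. How should she carry it out?**

She should layer 20% over 40%, add the extended semen, and spin at 1,000 × g for 20 minutes at room temperature. She then discards the upper band and collects the one on the cushion. Because handling can itself harm sperm, she should recheck viability and motility, along with morphology, before the class.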